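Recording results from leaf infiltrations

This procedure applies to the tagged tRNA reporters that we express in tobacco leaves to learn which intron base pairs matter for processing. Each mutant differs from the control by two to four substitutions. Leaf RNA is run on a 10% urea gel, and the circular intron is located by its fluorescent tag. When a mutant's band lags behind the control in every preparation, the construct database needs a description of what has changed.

Entering "longer intron, cut displaced" could record a splicing defect that does not exist.

1. Write only "migrates more slowly, cause unknown," because substitutions can reproducibly slow a circle without lengthening it.
2. Amplify across both circles' junctions by RT-PCR with divergent primers, then sequence and align to each precursor. This reveals the actual boundaries.
3. Sequence each band of any doublet, since two bands can share one junction.
4. If junctions agree, report no detected change in splice sites. List conformation and modification as leading but untested explanations, since urea may leave circles partly folded.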